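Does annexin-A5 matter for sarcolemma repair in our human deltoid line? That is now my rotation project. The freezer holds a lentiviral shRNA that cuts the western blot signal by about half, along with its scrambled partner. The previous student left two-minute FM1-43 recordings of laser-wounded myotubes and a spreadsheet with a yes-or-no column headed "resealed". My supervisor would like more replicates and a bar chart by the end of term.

Filling in that column would turn guesses into verdicts. With this much protein left, I should be prepared for every second trace to drift upward or level off suspiciously high. Some of those cells may die after the movie stops, though I cannot assume they all do.

The spreadsheet therefore needs an "undetermined" option, a grid code, and a column for attachment at one hour. I will number cells on photographs of gridded coverslips before firing, then find the same fields afterward. An empty spot is a result and stays in the data. The bars will show the number lost divided by the number wounded for each construct.

Myoblasts short of annexin-A5 may never fuse, so I will switch to differentiation medium, wait about eight hours, and then add virus. Immunofluorescence will tell me the depletion in the myotubes themselves.

Not every lab finds the same thing, so my first dishes will include unwounded neighbors and a viability dye. If the hairpin alone loosens cells, or dead ones cling on, attachment cannot answer my question.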